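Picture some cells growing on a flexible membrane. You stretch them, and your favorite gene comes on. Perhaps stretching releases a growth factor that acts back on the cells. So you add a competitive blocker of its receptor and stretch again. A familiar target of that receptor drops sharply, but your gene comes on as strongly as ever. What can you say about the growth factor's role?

Very little, so far. A competitive blocker effectively dilutes the ligand. It divides the concentration by one plus B over K, where B is the blocker concentration and K is its dissociation constant.

Suppose you go from a hundred units of ligand to five. A gene that responds proportionally over that range loses nearly all its induction. A gene that saturates at one unit loses nothing. Yet both depend completely on the same receptor.

So find out which kind yours is. Dilute the purified factor until your gene stops responding, which tells you how low you must push the signal. Next, take a fully inducing dose, at least what the cells plausibly experience, and raise the blocker until that very gene sits near baseline in healthy cells. Then compare resting, stretched and factor-treated cultures, each with and without blocker.

If the factor can no longer induce your gene but stretch still does, you have evidence for independence from that receptor. If the factor still gets through, your question remains open.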